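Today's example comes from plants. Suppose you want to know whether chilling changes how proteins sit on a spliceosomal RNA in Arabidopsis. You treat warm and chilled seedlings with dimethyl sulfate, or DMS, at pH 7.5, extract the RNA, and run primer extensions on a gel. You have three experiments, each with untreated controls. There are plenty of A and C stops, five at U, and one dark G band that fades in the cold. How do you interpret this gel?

You learned that DMS reads A and C, so you may want to erase the other bands or credit them to an exotic fold. But cells convert some uridines to pseudouridine, which looks like U in a sequencing lane and appears to react more readily with DMS. Your five bands could be marking modifications. The evidence is thin and laboratories disagree, so you must check in your own seedlings.

First, record every U and G stop that repeatedly beats background, and plot them separately. Fold using A and C, with G and U set to missing in that file alone. Then look up your five uridines among known modification sites.

Now comes the test that matters most. Take about 30 micrograms of total RNA that never saw DMS. Give it 0.17 M CMCT, a carbodiimide, in denaturing urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C. Precipitate it, then incubate for four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4. Adducts leave G and U but remain on pseudouridine N3. Map the stops beside a sample without CMCT. If G and U stops are everywhere, suspect incomplete reversal. Wherever there is a strong natural stop, make no call.

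Positive in both assays? That is probably an exposed pseudouridine. CMCT alone suggests a shielded one, and DMS alone may mean ordinary uridine in unusual surroundings. Silence proves neither pairing nor lack of modification. If you cannot run CMCT, write "possible pseudouridine" and offer local environment as the alternative.

For more support, probe an unmodified transcript beside identically refolded plant RNA. Bands unique to the plant RNA favor modification. You need both, because refolding leaves pseudouridines in place.

Finally, include G and U in your temperature comparison. That fading G could reflect protein binding. The customary threshold is a 1.5-fold change averaged over at least three experiments, though passing it doesn't prove contact.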